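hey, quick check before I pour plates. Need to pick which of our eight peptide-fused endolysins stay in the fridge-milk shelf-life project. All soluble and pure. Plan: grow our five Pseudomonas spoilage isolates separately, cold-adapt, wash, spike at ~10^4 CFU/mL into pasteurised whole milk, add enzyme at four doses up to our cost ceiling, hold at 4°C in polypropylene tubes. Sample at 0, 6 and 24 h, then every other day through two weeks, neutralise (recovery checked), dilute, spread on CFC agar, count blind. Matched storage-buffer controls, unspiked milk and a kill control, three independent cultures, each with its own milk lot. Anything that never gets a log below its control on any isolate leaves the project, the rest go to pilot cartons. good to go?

Peptide-fused endolysins are usually characterised in warm, dilute buffer, where the peptide can readily disturb the outer membrane. Cold milk is much less accommodating. Calcium and magnesium stabilise that membrane, casein and fat can bind cationic proteins, and catalysis slows at 4°C. Those differences would undermine a buffer screen, but this one uses the intended food, temperature and spoilage organisms at affordable doses. An enzyme suppressed by milk would therefore be dropped for a relevant reason.

Counting raises two other concerns. Enzyme carried onto the plate could keep killing once the milk is diluted and warmed, but neutralisation with checked recovery addresses that. CFC agar also works best with healthy cells, and survivors with damaged membranes may succumb to its selective agents, exaggerating an early kill. However, that error would tend to retain a weak candidate, which the pilot cartons would then expose. The later samples should also reveal whether injured cells recover, while selection keeps much of the milk's other flora out of the counts.

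Timing could mislead if a brief kill were followed by regrowth, or if all cultures reached the same plateau. Sampling at 6 and 24 hours and then through two weeks should catch both early killing and delayed growth. A one-log fall from the inoculum leaves roughly 1,000 CFU/mL, or about ten colonies from 0.1 mL of a tenfold dilution. That is a modest count, but distinguishable from roughly a hundred in the control. Resident pseudomonads will show in the unspiked milk, buffer effects are matched, and enzyme loss to polypropylene should be small amid so much milk protein.

Go ahead and pour the plates as planned. The risk of discarding a useful enzyme looks low, because a candidate leaves only after missing the threshold at every dose and time on all five isolates. Confidence is fairly high that this will give a sound shortlist, with the actual gain in shelf life left for the cartons to establish.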